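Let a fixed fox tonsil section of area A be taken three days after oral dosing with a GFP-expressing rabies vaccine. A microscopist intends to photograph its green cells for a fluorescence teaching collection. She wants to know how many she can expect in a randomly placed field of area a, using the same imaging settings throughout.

The usual calculation starts from the green count, G, which can fall short as a measure of infection. Some cells show viral nucleoprotein without visible GFP, an observation still lacking numbers. If U infected cells are dark, infection density is (G + U)/A, and G/A misses U/A.

Here, however, only green cells are wanted, so U never enters. Ignoring edges, each green cell falls within a random field with probability a/A. Summing over G cells gives an expectation of Ga/A. Count by GFP and use that value.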